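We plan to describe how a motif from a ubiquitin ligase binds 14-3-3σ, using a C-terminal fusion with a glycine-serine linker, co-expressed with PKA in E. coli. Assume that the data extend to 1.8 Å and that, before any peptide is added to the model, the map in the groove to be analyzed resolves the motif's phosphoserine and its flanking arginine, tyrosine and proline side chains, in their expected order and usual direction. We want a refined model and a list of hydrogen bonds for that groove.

The peptide will be built as the intended motif. Residue identity is a concern in these fusions when the groove density is too poor to read, since an apparently phosphorylated linker serine can bind backwards and be mistaken for the motif. Here, the motif's own side chains are resolved in the forward direction in a map calculated without peptide. A glycine-serine linker could not account for them, and they settle the assignment.

1. We will place the phosphoserine in its density and extend the chain in both directions, stopping where the density ends.
2. We will add ordered waters and refine the model by our standard protocol, with routine geometry validation.
3. We will list hydrogen bonds and salt bridges between the motif and the groove, giving distances and using the ligase's native residue numbers.
4. We will prepare a figure showing the final peptide over the map calculated before it was built.

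The existing construct will be kept, and the groove will be reported as containing the ligase motif bound in the normal orientation.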